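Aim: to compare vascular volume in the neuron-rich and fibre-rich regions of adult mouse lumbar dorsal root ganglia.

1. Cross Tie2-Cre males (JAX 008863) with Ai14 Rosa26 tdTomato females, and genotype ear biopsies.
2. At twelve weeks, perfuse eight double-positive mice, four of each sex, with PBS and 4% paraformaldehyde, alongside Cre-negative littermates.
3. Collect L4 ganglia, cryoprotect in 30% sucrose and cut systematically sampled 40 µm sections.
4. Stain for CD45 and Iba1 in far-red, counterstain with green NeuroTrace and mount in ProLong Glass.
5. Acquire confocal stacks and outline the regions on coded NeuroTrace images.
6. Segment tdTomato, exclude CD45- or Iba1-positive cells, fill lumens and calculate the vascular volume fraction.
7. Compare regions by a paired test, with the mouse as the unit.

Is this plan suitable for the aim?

What gets counted here is tdTomato, which marks any cell whose ancestors expressed Cre, so I first ask where it could appear outside vessels. Tie2-Cre can recombine in the germline and produce widespread labelling, but that is chiefly a problem with maternal transmission. The cross brings Cre from the father and the reporter from the mother, and a rare globally red animal would be obvious.

Tie2-Cre also labels the blood-forming lineage. Ganglia contain many resident macrophages, which perfusion will not remove and which could inflate the apparent vascular volume unevenly between regions. However, the plan excludes CD45- or Iba1-positive cells, and sharing the far-red channel is harmless because either marker means exclusion. Could that subtraction remove real vessel where macrophages hug the wall? It might trim some edges, but confocal stacks should separate most such cells from a continuous endothelial tube. Any labelled neuron would be recognisable by its shape and NeuroTrace staining, while Cre-negative littermates reveal autofluorescence.

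Next I consider vascular volume that could go missing. The reporter occupies the wall, so counting fluorescence alone would underweight wide vessels, but filling the lumens deals with that. Paraformaldehyde retains tdTomato well, and sucrose cryoprotection avoids solvent quenching. Fixation and sectioning can change vessel calibre, so the values describe fixed tissue, though I see no strong reason for this to create a regional difference. Antibodies can ordinarily penetrate permeabilized 40 µm sections, and ProLong Glass limits optical distortion with depth.

Finally, the denominator comes from regions outlined on NeuroTrace, so the vessels do not influence their own boundaries. Vessels in fibre tracts run more nearly parallel than those around cell bodies, but a systematically sampled volume fraction is largely insensitive to orientation. Both regions also share each mouse's perfusion and processing.

I am fairly confident that the plan suits the aim. Its main risk, counting labelled immune cells as vessels, is already addressed, and I would go ahead as planned.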